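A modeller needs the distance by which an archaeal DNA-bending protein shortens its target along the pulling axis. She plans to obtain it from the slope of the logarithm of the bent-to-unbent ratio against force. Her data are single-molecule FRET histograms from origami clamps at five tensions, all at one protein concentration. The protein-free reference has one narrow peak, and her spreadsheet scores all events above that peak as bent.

For two states, K = f/(1 − f), with bent fraction f, and ln K = constant − FΔx/kT. Protein and origami together may add mid-FRET background with share m. Scoring it as bent gives f′ = m + (1 − m)f, hence K′ = (K + m)/(1 − m). This levels off as K falls, so Δx is underestimated.

Therefore, measure the free duplex with protein. If middle density is absent there but persists on origami across sequences, proteins and forces, including zero, fit it with a fixed-area Gaussian and use K = A_bent/A_unbent. Otherwise, investigate it without fixing its area.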